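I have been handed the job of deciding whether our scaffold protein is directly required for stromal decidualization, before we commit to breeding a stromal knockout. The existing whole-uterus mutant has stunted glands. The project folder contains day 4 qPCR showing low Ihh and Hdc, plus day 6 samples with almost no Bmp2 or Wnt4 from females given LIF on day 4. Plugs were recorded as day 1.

I cannot interpret missing decidual markers unless embryos attached. Low Ihh and Hdc make me wonder whether progesterone priming was unfinished when the LIF went in. These uteri might just become receptive late.

I will check those genes, plus Fst and Ltf, on day 5 against day 4 controls, since a lag known from one line may not fit ours. If they match, I will give 50 µg LIF intraperitoneally at 09:00 on day 5 and verify attachment on day 6 with dye and COX2, alongside vehicle-treated mutants. Then I can fairly compare day 7 mutants with day 6 controls.

Even then, low Bmp2 could mean too little priming, so I need diapause in both genotypes. I will ovariectomize on the morning of day 4, inject 2 mg progesterone subcutaneously daily from day 5, and add 25 ng estradiol plus 50 µg LIF on day 9. I will check attachment on day 10 and decidua on days 11 and 13. Recovery would argue against an absolute stromal requirement, so the breeding decision should wait.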